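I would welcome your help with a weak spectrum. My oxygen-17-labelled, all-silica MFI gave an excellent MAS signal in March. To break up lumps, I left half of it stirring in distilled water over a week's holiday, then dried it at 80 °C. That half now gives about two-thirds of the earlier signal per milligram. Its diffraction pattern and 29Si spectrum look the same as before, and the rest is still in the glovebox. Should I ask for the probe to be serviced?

That week in water is the likely explanation. Even hydrophobic MFI exchanges framework oxygen at room temperature, and its bonds re-form, so the structural checks can look normal. Losing roughly a third is plausible, though that expectation comes from limited uptake evidence.

Run both dry halves consecutively with identical short-flip-angle settings, and normalise by mass. If the glovebox half still gives its March intensity, the probe is fine. The stirred-to-unstirred intensity ratio, r, estimates the label retained. Recalibrate the stirred half, multiply its scans by 1/r², and break up future lumps dry.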